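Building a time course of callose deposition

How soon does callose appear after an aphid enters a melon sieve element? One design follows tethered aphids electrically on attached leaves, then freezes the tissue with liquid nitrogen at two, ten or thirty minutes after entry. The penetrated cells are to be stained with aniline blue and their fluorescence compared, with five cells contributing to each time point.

A callose reading can be timed only when embedded stylets tie that cell to the recording. Dousing the aphid directly puts this link at risk. On melon, stylets are described as staying put more frequently when the reverse face takes the nitrogen, although even then about half to two thirds of attempts fail. Five cells thus call for a minimum of 10 to 15 freezes per time point, before allowing for dissection damage. At every time point, position the leaf with the aphid suspended below, and pour onto the surface above it.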